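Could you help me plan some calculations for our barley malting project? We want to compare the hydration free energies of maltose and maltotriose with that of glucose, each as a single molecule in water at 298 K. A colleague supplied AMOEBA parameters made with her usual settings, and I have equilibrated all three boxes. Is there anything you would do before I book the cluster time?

Every hydroxyl contributes to a sugar's hydration, so small errors in hydrogen bonding add up. Usual AMOEBA settings, inherited from small alcohols, retain only 60–70% of each hydroxyl oxygen quadrupole. Expect that to leave glucose about 5 kcal/mol less negative than its admittedly uncertain reference, with larger shifts for your chains.

Ask your colleague for the unscaled gas-phase multipoles, restore every oxygen quadrupole component to that value, and re-equilibrate without scaling the hydrogens. Stay dilute, because restoration worsens diffusion at high concentration, and check your α1→4 torsions against NMR separately.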